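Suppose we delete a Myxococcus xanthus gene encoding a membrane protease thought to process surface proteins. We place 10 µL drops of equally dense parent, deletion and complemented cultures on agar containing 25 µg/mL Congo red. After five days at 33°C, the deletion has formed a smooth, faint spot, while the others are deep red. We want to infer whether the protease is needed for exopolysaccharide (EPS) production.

As a rough model, write the stain signal as S ≈ kNq, where N is the final cell number, q is EPS per cell and k describes dye binding. Then

S(mutant)/S(parent) ≈ [N(mutant)/N(parent)] × [q(mutant)/q(parent)].

Reading color as EPS assumes that the first bracket equals one. Equal drops fix only the starting number, however, and Congo red at this dose can inhibit envelope mutants. Complementation can restore either N or q, so it cannot separate them.

We therefore measure survival directly. Plate triplicate tenfold dilutions on 1.5% agar with and without dye. Taking a ratio cancels the culture's density:

E = (CFU/mL with dye)/(CFU/mL without dye).

Fold sensitivity is F = E(parent)/E(mutant). When F clearly exceeds one, the assumption is unsafe. F cannot serve as a correction factor, because survivors multiply and dense spots mask losses.

To examine q, we must instead make N comparable. Use separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, verifying similar growth and weak staining of an EPS-deficient control. Two weak stains imply lower q. Normal stains with high F indicate dye sensitivity without a detectable EPS defect, within the limits of qualitative staining.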